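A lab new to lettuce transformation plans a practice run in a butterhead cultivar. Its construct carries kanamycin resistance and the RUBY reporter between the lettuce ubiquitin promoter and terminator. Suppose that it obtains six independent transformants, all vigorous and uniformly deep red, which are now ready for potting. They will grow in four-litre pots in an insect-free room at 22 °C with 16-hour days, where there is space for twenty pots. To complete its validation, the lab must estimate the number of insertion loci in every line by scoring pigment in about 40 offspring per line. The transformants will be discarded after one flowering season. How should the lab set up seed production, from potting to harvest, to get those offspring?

Wouldn't I simply let the plants self? Lettuce normally does so without insects and yields hundreds of seeds. Among 40 offspring, one locus predicts 40 × 1/4 = 10 green seedlings, and two unlinked loci predict 40 × 1/16 = 2.5, enough for a rough estimate.

Could the room or the plants' history prevent that? Four-litre pots, 22 °C and long days should support flowering. Uniform colour argues against chimeras, and sterility from tissue culture is unlikely to strike all six independent lines.

Is the pigment itself harmless? RUBY consumes tyrosine and accumulates betalain, and this promoter should keep it active in flowers as well as leaves. All six lines express it strongly, so any cost to pollen, pistils or developing seeds could affect them together. Poor fertility is only a risk that I infer, but vigorous leaves don't exclude it.

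Could I wait and see? By the time empty heads appeared, new mating partners would need months to flower, and the transformants have only one season. Meanwhile, there are 20 − 6 = 14 spare places.

Would crosses still answer the question? With a wild-type partner, one locus predicts 40 × 1/2 = 20 green seedlings, and two predict 40 × 1/4 = 10. Wild-type pollen could rescue a male defect, and the reverse cross could rescue a maternal one. Accidental selfing or reduced transgene transmission could bias these ratios, so I would treat such estimates as provisional.

What would I set up? I would pot and stake the six transformants for selfing, keeping their flower heads apart. As one precaution, I would grow about twelve untransformed plants of the same cultivar, sown in three batches a fortnight apart starting at potting. As the second, I would inspect each line's first heads for pollen and seed fill, and promptly cross any poor setter in both directions, clipping and washing the recipient florets early in the morning. Seed would be harvested about two to three weeks after each head flowers, separately by line and cross.

I am unsure that selfing alone will supply all six families, but fairly confident of 40 offspring per line with partners already in bloom.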